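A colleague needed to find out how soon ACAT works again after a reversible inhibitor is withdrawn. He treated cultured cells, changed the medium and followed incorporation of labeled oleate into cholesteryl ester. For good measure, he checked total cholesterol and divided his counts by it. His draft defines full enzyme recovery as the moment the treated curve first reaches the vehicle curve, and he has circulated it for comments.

Review: That crossing comes too early. Cholesterol quickly piles up around blocked ACAT, letting partly recovered enzyme match vehicle and then overshoot. Total cholesterol misses this local change.

He should solubilize cells at each time, reconstitute the lysates in mixed micelles with a constant excess of cholesterol, and measure esterification of labeled oleoyl-CoA. Activity per milligram of protein, relative to time-matched vehicle, then gives recovery. Earlier inhibition can remain measurable through detergent and dilution, but he must confirm this for his compound with a dose series harvested before washout.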